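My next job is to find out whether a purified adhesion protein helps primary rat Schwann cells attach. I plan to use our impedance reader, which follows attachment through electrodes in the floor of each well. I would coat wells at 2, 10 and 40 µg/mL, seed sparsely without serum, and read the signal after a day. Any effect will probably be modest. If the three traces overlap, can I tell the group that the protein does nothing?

Overlapping traces wouldn't tell me that. In sparse, serum-free, one-day cultures of chick sensory ganglia, non-neuronal cells attach about equally across 1–50 µg/mL coatings of the adhesion protein ALCAM. Yet their attachment follows its density when it is tethered on a nonstick background. If my electrodes behave like that glass, I could discard a working protein.

Labs differ on this, and my cells and surface are different again, so I need my own check. I'll add uncoated wells, wells with any underlayer alone, and laminin as a positive control. I'll also extend the doses down to 0.01 µg/mL and read everything at one day.

If the protein clearly beats its underlayer and follows dose, I'll keep ordinary coating. If the blanks stay empty and only laminin works, I'll examine the protein's binding and activity.

If the blanks match or beat it and dose hardly matters, I'll confirm that it bound. My first thing to try then is tethering it on glass blocked with polyethylene glycol and counting cells by microscope, with a protein-free control that must stay empty throughout. I won't write "inactive" before that retest.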